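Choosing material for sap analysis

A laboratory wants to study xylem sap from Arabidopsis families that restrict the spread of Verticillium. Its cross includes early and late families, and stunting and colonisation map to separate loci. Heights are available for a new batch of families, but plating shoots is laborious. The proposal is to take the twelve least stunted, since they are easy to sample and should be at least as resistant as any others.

This choice may favour heavily colonised families. Traits with separate loci can still correlate through development time, and slow families can be both more stunted and less colonised. Before choosing, use families already plated to correlate days to maturity in mock plants with relative height (inoculated divided by control) and with colonisation. Multiply the two coefficients. Two moderately negative values predict a correlation near +0.3, so taller-standing families would tend to hold more fungus. Check the signs in each cross, and choose the sap donors by measured colonisation at a matched stage.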